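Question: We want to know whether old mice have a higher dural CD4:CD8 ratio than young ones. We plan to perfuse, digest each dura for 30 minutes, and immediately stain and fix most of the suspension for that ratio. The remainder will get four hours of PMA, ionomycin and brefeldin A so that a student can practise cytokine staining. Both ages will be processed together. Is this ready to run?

Best answer: Most readers will ask about contaminating blood cells, but your perfusion addresses that.

What caught my eye was a strong stimulus applied to newly dissociated cells. Preparation can leave cells less able to withstand a challenge, so their deaths reflect the procedure more than the animal. Dural suspensions reportedly survive stimulation poorly, which is why cytokine measurements are best made by stimulating the whole dura and then digesting it.

To distort your result, though, those deaths would have to precede the measurement. Your ratio comes from cells that are already fixed and never meet the stimulants. The practice tube may well lose cells, but it contributes nothing to the age comparison. Run it as written: digest straight away, stain for viability and surface markers, fix, and calculate the ratio among live T cells.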